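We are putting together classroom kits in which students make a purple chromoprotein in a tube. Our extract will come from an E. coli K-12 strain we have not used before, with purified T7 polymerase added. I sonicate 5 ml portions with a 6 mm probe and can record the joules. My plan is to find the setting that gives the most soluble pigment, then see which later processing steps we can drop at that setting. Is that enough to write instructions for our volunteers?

That order could lead you to drop a step that some batches need. Run-off, a warm incubation after clarification, can be unnecessary at optimal sonication yet restore activity after about twice that energy. Test the two together.

Express energy as joules per milliliter. The optimum of about 540 J/ml for BL21 Star in 1 ml portions with a 3 mm probe needs recalibrating for your equipment. Sonicate exponential and stationary cells at half, one, and two times your estimated optimum. Add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C. Freeze half of each supernatant. Warm the remainder at 37°C for an hour, spin again, and freeze that supernatant too.

Measure soluble chromoprotein from all twelve extracts in triplicate after 20 hours at 30°C. Calculate each warmed-to-unwarmed yield ratio, test the interaction with energy by ANOVA, and confirm with another batch, since the pattern may differ in your strain. If it holds, have volunteers log every dose and use run-off whenever they substantially overshoot.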